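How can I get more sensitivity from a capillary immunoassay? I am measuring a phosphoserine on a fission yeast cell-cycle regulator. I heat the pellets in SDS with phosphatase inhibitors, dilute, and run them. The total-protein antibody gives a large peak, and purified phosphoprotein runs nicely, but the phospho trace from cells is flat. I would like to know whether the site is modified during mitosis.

Most people would immunoprecipitate first, but enriching that extract may reproduce the flat trace. Heating cells in SDS can eliminate phospho-detection despite inhibitors, leaving the total peak intact. Your purified control skipped that step.

Divide one mitotic culture. Process half as usual, and disrupt half with glass beads in cold Triton buffer plus inhibitors. Keep an aliquot unheated, including during the kit's denaturation step, and compare phospho-to-total peak areas. Verify any new peak with a site mutant. This effect is sparsely documented, so switch only if your comparison favours beads.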